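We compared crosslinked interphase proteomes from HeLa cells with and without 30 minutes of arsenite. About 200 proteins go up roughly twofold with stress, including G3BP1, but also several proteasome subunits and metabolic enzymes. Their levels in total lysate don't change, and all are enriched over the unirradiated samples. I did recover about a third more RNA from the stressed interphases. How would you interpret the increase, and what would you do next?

I'd read this as more protein being recovered with RNA after stress, but it doesn't yet show that all 200 bind more, or bind at all. Unchanged totals rule out abundance. However, crosslinked complexes carry free protein into the interphase, so nonbinders can look enriched over separately extracted unirradiated samples, and may rise further when you recover more complexes. If the extra third of RNA reflects a general increase in yield, your twofold becomes about 1.5-fold, unless normalization has already removed it.

Start by plotting the stress ratios for all UV-enriched proteins before normalization. If the whole distribution shifts and your 200 are just its upper tail, suspect recovery or crosslinking efficiency. If they stand apart from a stable majority, the change is selective. Check whether the ratios track RNA yield across replicates, then normalize to the bulk of established binders and test the interphase change against the total lysate change using an interaction term in limma.

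The extra RNA could also be biological. Arsenite causes polysome runoff, exposing mRNA to G3BP1 and potentially to abundant bystanders. G3BP1 is therefore plausible, while the enzymes and proteasome subunits could reflect free protein, regulated binding or incidental contact. They could also be carried over in stress-induced aggregates, so you need arsenite-treated unirradiated controls.

Next, I'd blot equal interphase aliquots, with and without RNase, for G3BP1, two enzymes and one proteasome subunit. Crosslinked RNA slows a protein, so RNase should strengthen a binder's band at its normal mass. Equal bands mean mostly free protein and leave binding unproven.

Then run four replicates with and without arsenite, using matched cell numbers and an interleaved processing order, and measure RNA in both input and interphase. Within each condition, mix heavy SILAC irradiated cells (CL) equally with light unirradiated cells (nCL) before extraction, so both share the same carryover. The bound-to-free ratio of recovered protein is then (CL − nCL)/(2 × nCL). Compare conditions for proteins where it exceeds 3.

Test the same four proteins by IP and PNK labeling, normalizing the RNA signal to immunoprecipitated protein. Adding an ISRIB arm, at about 200 nM, would show whether the increase depends on translational shutdown and granule formation, provided you confirm rescue at your arsenite dose. I'd reserve CLIP sequencing for candidates whose increase holds up in the IP.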